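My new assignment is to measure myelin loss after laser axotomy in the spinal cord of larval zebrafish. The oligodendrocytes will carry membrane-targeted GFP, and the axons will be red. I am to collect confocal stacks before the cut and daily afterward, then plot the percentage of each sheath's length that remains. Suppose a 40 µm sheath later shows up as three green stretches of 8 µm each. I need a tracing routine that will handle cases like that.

Adding the stretches gives 24 µm, or 60 percent, but that assumes the spaces between them are empty. In mouse cortex, sheaths that lose their axons can look like bright pieces, and limited evidence suggests that confocal imaging can miss dim membrane joining them. Looking for such membrane in fish costs little. If two 5 µm spaces in my example were bridged, the answer would be 34 µm, or 85 percent.

So I will settle the imaging before taking any baselines. In spare injured larvae, I will find a few fragmented sheaths and healthy neighbors, image them normally, and repeat with more laser power or more averaging. I will compare the signal in each space with background close by. Extra brightness alone will not persuade me, since it could be blur or a passing process. I want a thin strand that runs along the sheath's course in individual slices.

If the confocal shows such strands, those become my settings. If it shows none, I will take the same sheaths to a two-photon microscope, provided I can get one, and try 920 nm for GFP. I will change instruments only for a meaningful gain in length. Some breaks may be real, and if neither approach finds anything, I will stay on the confocal. Whatever I choose must hold from baseline to the last day, or improved detection could pass for a change in myelin.

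For tracing, I will pick sheaths lying flat in the imaging plane and use projections just deep enough to contain them. At each apparent break I will return to the slices, include any dim connection, and subtract only signal-free stretches longer than 1.5 µm.

Then I will plot 100 × current length / baseline length. Where I cannot resolve a gap, I will enter the summed length as a lower bound and put the end-to-end span beside it.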